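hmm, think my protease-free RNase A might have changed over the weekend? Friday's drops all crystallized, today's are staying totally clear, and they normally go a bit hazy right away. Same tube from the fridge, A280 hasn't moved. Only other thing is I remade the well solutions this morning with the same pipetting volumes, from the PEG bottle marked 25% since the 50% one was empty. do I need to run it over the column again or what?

No need for the column, it's almost certainly the PEG. The same volume from a 25% stock instead of 50% gives you half the precipitant, which would explain both the missing haze and the clear drops. RNase A is very stable, and a weekend in the fridge is unlikely to bother it.

Remake the wells with twice the volume of 25% PEG and take the extra out of the water, keeping everything else the same. Check that the bottle is the same molecular weight and type of PEG, too. If there isn't enough water in the recipe to give up, make fresh 50% w/v stock, using 25 g brought to a final 50 mL. Warm it gently to dissolve, and mix the wells thoroughly, since PEG is viscous.

To confirm, set one drop with the corrected solution beside one with this morning's, plus one with Friday's reservoir if you have any. The haze should come straight back in the corrected and Friday drops. If only Friday's works, suspect the replacement bottle or another ingredient, and make fresh stocks. I'd only try fresh protein if Friday's fails too.

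You can probably rescue today's plate as well. Swap the reservoirs for the correct solution and reseal, and the drops will concentrate further, though they may take longer to crystallize.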